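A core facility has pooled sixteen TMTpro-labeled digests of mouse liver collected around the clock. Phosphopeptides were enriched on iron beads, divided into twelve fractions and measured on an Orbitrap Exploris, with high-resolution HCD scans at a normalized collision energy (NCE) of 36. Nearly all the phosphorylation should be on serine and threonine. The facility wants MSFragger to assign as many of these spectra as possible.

The right search follows from when each mass is measured.

The precursor is measured before collision, so a labeled peptide of mass M carrying n phosphates weighs M + n × 79.96633 Da. Fragments are measured afterward, and at around NCE 35 or above, most phosphates have left by then. A fragment that loses HPO₃ looks unphosphorylated. One that loses phosphoric acid is shifted by 79.96633 − 97.97689 = −18.01056 Da.

A variable modification predicts fragments that keep their phosphate, so it looks for peaks that are largely missing. A labile mass offset accounts for the heavier precursor without requiring heavier fragments. This also holds for several phosphates, since their summed mass is enough to identify the sequence once they leave.

It follows that a hybrid search, combining both representations, gains little evidence from its intact-phosphate candidates. It actually yields fewer matches than offsets alone, by a few percent with TMT and by more without labels. The extra positional forms probably raise the score threshold, although that explanation is untested.

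These considerations give the procedure.

1. Remove phosphate from the variable modifications, keeping the usual TMTpro settings.
2. Enable labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y.
3. Enable delta mass localization with a fragment remainder of −18.01056. Leave diagnostic and peptide remainder ions empty.
4. Keep neutral loss removal on, since ordinary water loss produces the same shift.
5. Report mass shifts as variable modifications, validate with Percolator and filter to 1% FDR.
6. Because a summed offset cannot place multiple sites, localize with PTMProphet in lability mode. Omit its phosphoric acid neutral loss so that water losses do not mislead it.

Margins may vary between experiments, and extra spectra often repeat known peptides. Count unique peptides and confidently localized sites as well as matches.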